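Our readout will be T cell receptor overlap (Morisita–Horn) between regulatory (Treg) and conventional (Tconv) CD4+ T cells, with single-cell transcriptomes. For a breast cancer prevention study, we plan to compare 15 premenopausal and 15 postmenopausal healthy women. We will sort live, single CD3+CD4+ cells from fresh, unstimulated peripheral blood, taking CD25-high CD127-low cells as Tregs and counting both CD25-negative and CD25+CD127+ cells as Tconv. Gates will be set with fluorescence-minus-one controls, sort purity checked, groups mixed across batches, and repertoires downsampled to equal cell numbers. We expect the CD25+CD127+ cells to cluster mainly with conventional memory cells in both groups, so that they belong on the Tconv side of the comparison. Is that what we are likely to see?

The main biological concern is that CD25 marks both regulatory and activated cells, so the CD25+CD127+ gate could conceal Tregs. In fresh, unstimulated blood, however, intermediate CD25 with retained CD127 is a normal feature of resting conventional memory cells. FOXP3 represses CD127, so established Tregs should fall mostly outside this gate. Culture could blur the distinction by inducing CD25 and lowering CD127, but the plan involves none.

Some Tregs will nevertheless cross the boundary, since both markers are continuous. Fluorescence-minus-one controls do not define CD25-high, and purity checks only confirm that cells match their gates. Even so, Tregs are typically 5–10% of CD4 cells, and the CD25+CD127+ population is usually at least as large. If a tenth of Tregs spilled over, they would make up about a tenth of that population or less, leaving its overall identity unchanged.

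Could that minority distort the overlap? Morisita–Horn is weighted towards abundant clones, so a misplaced expanded clone could matter. But such cells would be diluted in the full Tconv pool, and the paired transcriptomes will show whether shared clones have a regulatory profile on both sides. Excluding the population would introduce a more direct bias by removing many conventional memory cells, among which expanded clones and real sharing are most likely.

Menopause and the accompanying age difference may alter memory frequencies, and hence the size of this population. That bears on interpreting a group difference, but changing its abundance would not make it regulatory. Mixed batches and equal cell numbers address the main technical sources of a spurious difference.

I therefore expect the CD25+CD127+ cells to cluster mainly with conventional memory cells in both groups, with perhaps a small Treg-like fringe. Count them as Tconv and proceed as planned.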